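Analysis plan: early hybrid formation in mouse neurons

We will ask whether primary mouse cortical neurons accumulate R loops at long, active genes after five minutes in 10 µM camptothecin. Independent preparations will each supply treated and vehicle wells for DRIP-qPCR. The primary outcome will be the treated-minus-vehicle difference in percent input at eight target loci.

Each preparation will be harvested two ways. Half the wells will be lysed immediately. The rest will receive a PBS wash and 15 minutes in drug-free medium at 37°C first. At selected loci in cultured human cells, immediate lysis conceals transient gains and diminishes stable ones, so relying on it alone could give us false negatives.

Recovery is not guaranteed to help, as its benefit is not established in primary mouse cells. Both harvests will therefore include a negative locus, a spike-in and RNase H controls. Potassium/SDS precipitation will check that topoisomerase I cleavage complexes return to near baseline. If they do not, we will try the shortest interval that achieves this.

The comparison can tell us whether recovery helps, but not why. Recovered values will be reported with their interval, since hybrids may grow during washout.

If neither harvest shows gains, we will check drug activity and our loci. If all gains are equal or larger without recovery, we will lyse immediately. If recovery reproducibly increases any RNase H-sensitive gain, we will adopt it.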